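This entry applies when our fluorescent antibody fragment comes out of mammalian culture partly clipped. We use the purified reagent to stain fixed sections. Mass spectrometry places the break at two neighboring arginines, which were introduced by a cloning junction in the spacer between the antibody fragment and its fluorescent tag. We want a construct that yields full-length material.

The usual first move is to replace both arginines, and here it is correct.

1. Confirm that both lie in the spacer. Double substitutions can cripple a native protein in a knock-in animal, where changing only the arginine before the cut is safer. These cloning leftovers have no function to preserve.

2. Change both to glycine or serine, because this removes either possible cut while keeping the spacer flexible.

3. Run a gel and stain a known positive section, to verify that the product is intact and still binds.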